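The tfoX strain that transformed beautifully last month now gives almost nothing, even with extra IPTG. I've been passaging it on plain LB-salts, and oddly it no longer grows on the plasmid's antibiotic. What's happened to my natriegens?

Your strain has almost certainly lost the tfoX plasmid. Without selection, plasmid-free cells outgrow the rest, which happens quickly in natriegens. That explains both the lost resistance and the poor transformation, and extra IPTG can't help when the inducible gene is gone.

Go back to your earliest glycerol stock and streak it on LB-salts with the plasmid's antibiotic. Put the passaged culture on the same plate. If only the frozen stock grows, you have your answer, and colony PCR for the plasmid will confirm it. Use backbone primers, since natriegens has its own chromosomal tfoX. If neither grows, test both on drug-free medium and freshly made selective plates to separate poor viability from a plate problem.

Without a frozen stock, reintroduce the plasmid into the parent by electroporation or conjugation. You could also plate the current culture heavily on antibiotic to rescue rare carriers, but check survivors by PCR because some may be spontaneous resistant mutants.

Once it's back, return to your original IPTG concentration and test with donor DNA that worked last month. Freeze several vials, start each experiment from the freezer, and keep the antibiotic in through the overnight culture. Add IPTG only to cultures you're about to transform, as tfoX expression is a burden that favours plasmid loss.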